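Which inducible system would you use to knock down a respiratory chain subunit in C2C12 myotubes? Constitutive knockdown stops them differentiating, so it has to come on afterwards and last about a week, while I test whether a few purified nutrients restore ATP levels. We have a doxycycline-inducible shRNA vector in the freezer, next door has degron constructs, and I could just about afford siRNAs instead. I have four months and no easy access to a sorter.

I'd use siRNA on the differentiated myotubes. It needs no sorting or stable line, and you'll know within about three weeks whether it works. It also avoids doxycycline, which inhibits mitochondrial translation and could confound an ATP rescue.

Differentiate low-passage cells in 2% horse serum and transfect on day 3 or 4, once fusion is well established, using RNAiMAX and 25 to 50 nM siRNA. Repeat three days later. Use two independent siRNAs and a non-targeting control. Blot at days 3, 5 and 7 after the first transfection, because assembled respiratory complexes turn over slowly and mRNA will overstate the knockdown. Aim for at least 70% protein loss, then add nutrients for the final 48 to 72 hours. Grow the cells on Matrigel or gelatin and change medium gently, since older myotubes tend to peel off.

Establish an ATP deficit before testing nutrients, as glycolysis can hide one in high-glucose DMEM. Try 5 mM glucose, or glucose-free medium with 10 mM galactose for the last day or two, and keep pyruvate and uridine consistent because they can compensate for respiratory defects. Normalise ATP to protein, check myosin heavy chain staining, and include a brief oligomycin treatment to see whether any recovered ATP is mitochondrial.

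Your inducible shRNA is the fallback, and the better choice if transfection is poor or you need many plates. I'd start cloning it during the pilot. Select a pool with antibiotic, keeping the myoblasts sparse, and induce after fusion with the lowest effective doxycycline dose, often 100 to 250 ng/ml, refreshed every two days. Give a control hairpin line the same doxycycline and nutrients, and check that uninduced cells still fuse, since leakiness could recreate your original problem.

I'd skip the degrons. Auxin and dTAG systems rely on the cytosolic proteasome, which cannot reach subunits inside mitochondria, and making tagged clones could use most of your four months.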